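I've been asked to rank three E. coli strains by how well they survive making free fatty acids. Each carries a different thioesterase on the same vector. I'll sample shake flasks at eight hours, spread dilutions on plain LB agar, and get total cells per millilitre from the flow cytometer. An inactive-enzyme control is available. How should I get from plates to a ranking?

The obvious worry is that the flasks will reach different densities, but the cytometer totals let me express survival per cell.

What bothers me more is that I can only see a survivor once it has done something, and that takes time. If I choose the moment to look from experience with healthy material, whatever is merely behind will be entered as a failure. Electrophysiologists meet this when they knock down the protein DPP6 in cultured cerebellar neurons. Recorded much before two weeks, a working knockdown can seem inactive, probably because its effect grows as the cells mature.

My premature recording would be the morning-after count. Cells injured by their product probably restart after varying delays, so I would undercount whichever strain recovers slowest, and might reject our best survivor.

Such producers can go on forming colonies for about five days, and the delay differs between thioesterases. A slow strain can be far more viable than a quick one, or barely viable at all, so each needs its own plateau. I'll plate independent cultures, including the control, and keep several dilutions. After a night at 37°C I'll mark the colonies, move the plates to room temperature, protect them from drying, and recount daily. I'll allow at least five days, stopping when every strain has gone two days without an addition. Then I'll calculate CFU/mL from plates with 30–300 final colonies, divide by total cells/mL, and rank on that, listing time to plateau separately.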